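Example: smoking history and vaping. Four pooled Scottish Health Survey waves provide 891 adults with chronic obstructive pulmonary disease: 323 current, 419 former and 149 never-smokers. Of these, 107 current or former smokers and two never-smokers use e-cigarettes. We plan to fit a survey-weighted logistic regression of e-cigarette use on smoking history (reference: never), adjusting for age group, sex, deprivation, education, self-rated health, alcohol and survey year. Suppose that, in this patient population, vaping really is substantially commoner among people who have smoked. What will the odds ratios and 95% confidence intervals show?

Let's put the counts side by side. Among people who have smoked, 107 of 742 vape, or 14.4%. Among never-smokers, 2 of 149 do, or 1.3%. That gives us a crude odds ratio of about 12.

What runs short is events in the reference group. The variance of the log odds ratio is roughly 1/107 + 1/635 + 1/2 + 1/147, or 0.52, almost all from those two people. Our crude 95% interval is therefore about 3 to 50.

Could sparse-data bias have created the association? If everyone vaped at the same rate, we would expect about 18 never-smoking vapers, against the two observed. Adding half a count to each cell only lowers the odds ratio to about 10, and even five never-smoking vapers would leave it near 5. Some upward bias is plausible, but it is far too small to explain the finding.

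Survey weights could matter more for the exact number. If those two people carry twice or half the average weight, our estimate roughly halves or doubles. Adjustment may move it too, but neither is likely to erase a tenfold contrast.

So we should expect large odds ratios for both current and former smokers, roughly of order 10, with very wide intervals running from a few to several tens and most likely excluding 1. The two will be imprecise together because they share a reference group. They will correctly show that vaping is much commoner among people who have smoked, while leaving the exact multiple poorly determined.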